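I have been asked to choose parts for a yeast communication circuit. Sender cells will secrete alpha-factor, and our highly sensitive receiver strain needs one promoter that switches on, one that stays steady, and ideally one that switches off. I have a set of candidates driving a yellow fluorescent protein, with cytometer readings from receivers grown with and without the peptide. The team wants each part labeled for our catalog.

A quick ranking by brightness ratio could label a steady part as inducible and a repressed part as steady. Responding receivers accumulate more reporter under any promoter, perhaps three or four times more in sensitized strains. A titration or a STE12 knockout won't help me sort this out, since the general rise follows dose and needs Ste12 too. Removing FAR1 leaves it in place.

I therefore need receivers with PGK1 and TDH3 promoters driving the same protein from the same locus, plus a nonfluorescent receiver, in every condition. Keeping shmoos inside my gates, I'll subtract each condition's autofluorescence, divide by linear side scatter, and take the treated-to-untreated ratio. Both reference promoters should land near one, or scatter hasn't done its job. I'll also divide each candidate's raw ratio by the references' raw ratio, carrying the uncertainty in both.

Corrected values clearly above or below one will earn provisional "on" or "off" labels, pending mRNA measurements. The catalog will list raw values too, since the circuit will experience that extra protein.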